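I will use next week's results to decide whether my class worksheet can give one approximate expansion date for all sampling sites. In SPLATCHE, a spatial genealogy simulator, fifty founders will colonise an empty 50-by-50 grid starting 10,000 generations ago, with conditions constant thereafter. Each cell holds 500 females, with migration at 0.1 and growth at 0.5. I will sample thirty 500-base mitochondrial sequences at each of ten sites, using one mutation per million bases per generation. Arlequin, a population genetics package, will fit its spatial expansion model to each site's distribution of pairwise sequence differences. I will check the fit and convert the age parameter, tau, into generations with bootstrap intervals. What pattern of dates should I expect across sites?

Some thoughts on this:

The first thing I need is the expected size of tau. Five hundred bases at one mutation per million gives 0.0005 mutations per sequence per generation. Two lineages separated for 10,000 generations should therefore differ at about ten positions, so tau should be near ten, with each unit worth 1,000 generations.

Could distant sites look younger because colonists reach them later? Migration of 0.1 shared among four neighbours gives a diffusion coefficient of about 0.025. The front advances at roughly twice the square root of growth times diffusion, or 0.2 cells per generation. Even the 70-cell diagonal takes only about 350 generations. That shifts tau by a few tenths at most, and the fifty founders add similarly little ancestral depth.

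Might recent local ancestry erase the expansion signal? Each cell receives about fifty migrants per generation. Looking backwards, two lineages separate at a rate near 0.2 but coalesce at only 0.002, so about one percent merge before parting, or a few percent allowing for return visits. The rest wander among 1.25 million females and mostly meet only near the expansion. I expect one clear peak, with a small excess of identical pairs that the spatial model accommodates.

What about repeated mutations hiding differences? Ten changes across 500 bases is two percent divergence, so only around one percent of changes would be concealed, which is negligible.

How much will chance move the dates? Thirty nearly independent lineages carry about five mutations each, or 150 altogether. Poisson variation on that count is about eight percent, equivalent to 800 generations, and fitting adds a little more. That exceeds any delay in arrival.

I am fairly confident that the dates will cluster around 10,000 generations, mostly between 8,000 and 12,000, with overlapping intervals and no convincing trend with distance from the origin. Go ahead as planned, expecting one approximate date to serve the worksheet.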